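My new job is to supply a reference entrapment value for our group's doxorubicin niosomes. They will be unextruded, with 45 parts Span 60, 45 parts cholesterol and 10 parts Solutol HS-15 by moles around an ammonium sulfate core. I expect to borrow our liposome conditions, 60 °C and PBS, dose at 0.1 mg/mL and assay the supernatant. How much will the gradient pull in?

Borrowing those conditions would leave roughly four fifths of my drug outside. These vesicles do worse hot, likely because leakage runs their gradient down. Without heat, swapping PBS for pH 9 Tris about doubles the reading, taking it past half. I can't assign all that to the gradient, since around a third of the dose appears entrapped in Tris without one, perhaps bound or precipitated. I will load for one hour at room temperature in Tris, beside no-gradient and drug-only tubes, measuring total and supernatant drug before and after.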